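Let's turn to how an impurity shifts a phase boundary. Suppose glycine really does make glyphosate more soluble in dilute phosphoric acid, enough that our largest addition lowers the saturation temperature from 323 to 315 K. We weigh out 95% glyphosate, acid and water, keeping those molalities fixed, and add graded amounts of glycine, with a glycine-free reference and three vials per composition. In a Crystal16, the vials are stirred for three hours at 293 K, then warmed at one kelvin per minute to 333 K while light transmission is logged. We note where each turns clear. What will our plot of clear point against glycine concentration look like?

A clear point marks the temperature at which too little solid remains to reduce transmission. All these compositions saturate between 315 and 323 K, so each retains crystals during the hold at 293 K and has at least 10 K of headroom before the ramp ends.

Dissolution can lag behind heating and raise the reading. At one kelvin per minute, a stirred suspension of small crystals might lag by roughly one to a few kelvin. Much of that offset will be shared by all vials, since the glyphosate loading and treatment are the same. Erasing the trend would require glycine to delay clearing by an extra eight minutes. Adsorption on crystal faces could slow dissolution somewhat, but a delay that large is unlikely when crystals can dissolve from edges and defects.

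Conversely, the optics may miss the last crystals and register clearing early. With effective stirring, these represent a small fraction of the load, so this error should also be small and similar across compositions.

The plot should therefore fall with increasing glycine, from about 323 K for the reference to about 315 K at the largest addition. The whole curve may sit slightly high and need not be linear, but the decrease of roughly 8 K should be clearly visible.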